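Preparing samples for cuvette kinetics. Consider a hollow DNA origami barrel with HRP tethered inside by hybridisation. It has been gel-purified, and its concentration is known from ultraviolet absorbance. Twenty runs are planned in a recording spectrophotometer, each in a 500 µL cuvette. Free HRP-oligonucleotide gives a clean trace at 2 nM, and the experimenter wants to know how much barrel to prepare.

Size the preparation from measured activity. Copying the free enzyme's concentration assumes that each barrel holds one enzyme working at its usual speed, which absorbance cannot establish.

The error can run either way. Open tubes of unknown occupancy can deliver about a fifth of the free rate with oPD at pH 5, and less with TMB, despite four capture strands. In well-filled closed cages, HRP can turn over ABTS at pH 7.5 nearly ten times faster than when free. The cause of this disagreement is untested, so each construct needs its own check.

In small-volume cuvettes, test independent loadings from 0.2 to 80 nM with the intended substrate and buffer. Run free conjugate alongside, adding empty, non-capturing origami. Detect enzyme carryover by loading and purifying barrels without capture strands.

Divide each blank-corrected initial slope by its concentration, then divide the barrel value by the free value to obtain r. Use 2/r nM barrels. Twenty cuvettes then consume 20/r pmol. Add pilot and repeat material, and divide by purification recovery.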